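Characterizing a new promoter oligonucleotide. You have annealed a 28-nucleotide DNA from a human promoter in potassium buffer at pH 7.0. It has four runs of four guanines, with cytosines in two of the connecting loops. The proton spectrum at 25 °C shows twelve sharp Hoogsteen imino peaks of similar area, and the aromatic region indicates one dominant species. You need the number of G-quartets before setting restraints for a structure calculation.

Treat three quartets as provisional. Loop cytosines can form C•C pairs on an outer quartet, and their protonation exchange can erase all four of its imino signals near neutral pH.

1. Titrate the sample you have already folded. Reannealing would change the conformer mixture.
2. Record spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. The points below 6 matter most, because hidden intensity is likeliest to return there. Cooling is no substitute, since loop motion may persist below 0 °C.
3. Compare resolved aromatic peaks throughout. Steady conformer ratios and a persistent fingerprint support one fold, whereas a new peak set suggests refolding and prevents carrying the count to pH 7.
4. Where intensity is fullest, calculate quartets as A/(4a), with A the conformer's total Hoogsteen imino area and a its average resolved one-proton area. Integration matters because four protons can share a peak.
5. Confirm each quartet by cyclic H1–H8 NOEs. Evidence for this effect is narrow, and your fold may really have three.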